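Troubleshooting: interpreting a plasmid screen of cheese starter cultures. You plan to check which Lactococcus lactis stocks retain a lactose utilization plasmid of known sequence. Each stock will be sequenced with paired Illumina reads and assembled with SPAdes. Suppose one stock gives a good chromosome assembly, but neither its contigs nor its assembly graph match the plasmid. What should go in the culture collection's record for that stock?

Enter the stock as unresolved and go back to its reads. In E. coli Illumina data, SPAdes can omit an entire plasmid from contigs and graph even when the reads are sufficient to reconstruct it. Lactococcus is untested, so allow for the same loss without assuming the same frequency. Searching the graph gives no independent confirmation, since the contigs are derived from it.

1. Remove adapters and quality-trim the reads at Phred 20.
2. Run plasmidSPAdes on the paired reads with default settings. In E. coli, this recovers about half of the plasmids missing from a standard assembly.
3. Use QUAST to align each bin, a group of contigs predicted to form one plasmid, to the lactose plasmid sequence.
4. Divide aligned length by plasmid length to get recall, and by bin length to get precision. You need precision because bins often contain chromosomal sequence.
5. Calculate F1 = 2 × precision × recall / (precision + recall). Accept a score of at least 0.95 as a correct reconstruction.
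6. Retain any positive calls from the original screen, because plasmidSPAdes misses some plasmids that ordinary assembly finds.
7. Treat a failed reconstruction as inconclusive, and map that stock's reads to the plasmid. Inspect coverage along its whole length, especially in plasmid-specific regions, and check chromosomal depth.

A plasmid lost during culture or DNA preparation never reaches the reads, and no reanalysis will restore it. A negative entry should therefore describe what the sequencing detected.

Change the record to "present" for a correct reconstruction, or to "likely present" for nearly complete read coverage that includes the specific regions. Write "not detected in the reads" only when those regions have no coverage despite good chromosomal depth.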